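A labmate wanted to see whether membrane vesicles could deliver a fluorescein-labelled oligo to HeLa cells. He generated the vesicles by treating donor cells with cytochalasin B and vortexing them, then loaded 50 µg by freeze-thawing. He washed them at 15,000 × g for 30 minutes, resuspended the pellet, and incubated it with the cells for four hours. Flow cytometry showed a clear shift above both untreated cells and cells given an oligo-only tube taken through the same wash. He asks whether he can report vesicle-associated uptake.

Yes, he can, and his wash should stay in the protocol. Cleanup becomes a hazard when a few tens of micrograms of small, naturally released vesicles must be re-pelleted in an ultracentrifuge. That can discard nearly all the signal, so such samples are better applied whole and compared with an equal concentration of free oligo.

His vesicles were induced with cytochalasin B. These larger particles can be recovered at 15,000 × g in 30 minutes, which is exactly what he did, and no ultracentrifugation was involved. The processed oligo-only tube also accounts for free label carried through the wash.

He should proceed with the ordinary analysis. That means gating on live single cells, setting the positive threshold with untreated cells, and reporting the percentage positive and median fluorescence for each condition across independent preparations. The claim should remain one of vesicle-associated uptake, because cytometry alone does not show that the oligo reached the cytosol. He has no reason to repeat the work with unwashed material.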